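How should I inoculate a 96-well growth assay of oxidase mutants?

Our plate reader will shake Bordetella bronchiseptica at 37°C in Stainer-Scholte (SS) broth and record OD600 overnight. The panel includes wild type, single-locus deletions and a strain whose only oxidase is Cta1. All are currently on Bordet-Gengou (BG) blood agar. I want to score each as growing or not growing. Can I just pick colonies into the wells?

Give the whole panel one passage on SS agar first. The Cta1-only strain does not start in SS broth when lifted directly from BG, although it grows at about the wild-type rate when it comes from SS agar. Your reader could therefore record a flat line for a strain whose oxidase is sufficient, and replicate wells would simply repeat the error.

Make the plates from your broth recipe, supplement included, with about 1.5% agar. Restreak onto them and check daily at 37°C, budgeting two or three days. Raise three single-colony broth starters per strain, then load the wells at a common density. Wild type takes the same route so that histories match.

This behavior is known only qualitatively, from one background, and has not been reported for single-locus deletions. Use spare wells to check it by inoculating equally dense suspensions straight from each agar. If only the SS-derived wells grow, the previous medium is the likely cause. Score a strain as defective in this broth only when both sets fail.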